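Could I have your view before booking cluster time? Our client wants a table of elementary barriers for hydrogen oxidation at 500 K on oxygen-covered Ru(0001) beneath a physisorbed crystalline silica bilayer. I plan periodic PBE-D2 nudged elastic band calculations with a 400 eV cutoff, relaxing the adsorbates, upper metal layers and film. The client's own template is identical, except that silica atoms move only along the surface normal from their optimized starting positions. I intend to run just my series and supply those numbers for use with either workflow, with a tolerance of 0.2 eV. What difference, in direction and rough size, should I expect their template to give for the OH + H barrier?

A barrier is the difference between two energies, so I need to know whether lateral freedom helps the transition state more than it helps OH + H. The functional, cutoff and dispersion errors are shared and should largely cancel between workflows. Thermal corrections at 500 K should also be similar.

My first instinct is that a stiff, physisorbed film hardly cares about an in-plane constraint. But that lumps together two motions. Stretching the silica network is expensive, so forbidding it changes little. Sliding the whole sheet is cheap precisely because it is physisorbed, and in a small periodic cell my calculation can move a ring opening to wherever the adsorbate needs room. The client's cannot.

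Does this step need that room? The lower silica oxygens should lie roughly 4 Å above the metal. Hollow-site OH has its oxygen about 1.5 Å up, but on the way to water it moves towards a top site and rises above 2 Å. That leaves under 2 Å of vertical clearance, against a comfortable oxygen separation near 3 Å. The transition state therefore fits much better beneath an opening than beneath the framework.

The template takes its lateral positions from the optimized starting structure. That registry was chosen to suit chemisorbed oxygen, before any water was forming, so nothing arranges for an opening above this saddle point. Their film can lift, but only by giving up adhesion across the cell, and the lower-lying reactants should pay less of that cost. This points to a higher barrier.

I cannot get a trustworthy size from the argument, since it depends on steep repulsions at distances I have only estimated. Here I have to rely on a finding from computational experiment, with little evidence behind it so far, that puts the penalty at about 0.7 eV. Computing the water-forming band both ways would reveal it directly. The shift is not uniform across steps, and OH formation tends to change very little, so I could not correct my table with a constant.

I expect their template to raise the OH + H barrier by roughly 0.7 eV, give or take a few tenths. The risk of exceeding 0.2 eV is high, so I will book both series and label every barrier by workflow.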